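To catalogue a bacterium's proteins, you must first get them out. A brief soak in trifluoroacetic acid does well for several species. In Staphylococcus aureus, however, it yields far fewer identifiable protein fragments than smashing the cells with beads, possibly because the wall stays partly intact.

Microscopists face the reverse journey when sending antibodies into nematode larvae. The outer cuticle must be partly digested, and for unknown reasons some strains need much longer than others. Stop too early, and a protein can seem to be missing. In either direction, a wrapping may decide what gets counted.

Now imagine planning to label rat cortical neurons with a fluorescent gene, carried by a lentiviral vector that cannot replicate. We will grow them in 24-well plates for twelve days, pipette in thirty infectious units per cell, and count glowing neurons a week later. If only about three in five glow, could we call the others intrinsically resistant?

These cells have a wrapping as well. Maturing neurons sit in a matrix rich in the sugar polymer hyaluronan, which probably impedes the vector as cuticle impedes antibodies. Some supposedly resistant neurons are perfectly transducible, so the count exaggerates resistance.

Since neurons must survive being unwrapped, the remedy is gentler than beads. Add freshly dissolved hyaluronidase with the vector at 10–30 U/mL, and leave both for at least two days. At the upper dose, expect roughly four in five neurons to be labelled, with no detectable extra death. Stop there, because 100 U/mL can harm cultures.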